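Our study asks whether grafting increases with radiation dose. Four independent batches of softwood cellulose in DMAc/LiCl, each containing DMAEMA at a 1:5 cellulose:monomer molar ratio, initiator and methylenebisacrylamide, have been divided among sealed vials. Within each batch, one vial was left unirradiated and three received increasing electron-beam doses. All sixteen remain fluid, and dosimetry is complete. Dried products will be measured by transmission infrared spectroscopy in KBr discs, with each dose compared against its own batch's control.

Every sample will have its microgel removed before the cellulose is exposed to water. Fluid mixtures can hold crosslinked PDMAEMA particles some 30 µm in diameter, which direct precipitation would seal into the product beyond the reach of washing. These can account for most of the ester absorbance. Irradiation can also create more of them, exaggerating the dose response despite the matched controls.

**Separation.** We will note turbidity, examine a drop by dark-field microscopy and retain an unseparated aliquot from each vial. A further 10 mL will be diluted to 50 mL with moisture-free DMAc/LiCl (about 6.6 wt% LiCl) and centrifuged at about 1,450 × g for 10 minutes. We will keep the sediment and draw the supernatant through a 10–16 µm sintered filter. Remaining particles will prompt greater dilution and a longer spin. Particles too sparse to collect will be recorded as such.

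**Recovery.** Each clear filtrate will enter about 500 mL of deionized water. Precipitates, sediments and unseparated aliquots will soak individually for five days, with water replaced at two-day intervals, before vacuum drying to constant mass and spectroscopy.

**Outcomes.** The primary outcome is the soluble fraction's relative grafting index, R = I(1724 cm⁻¹)/I(897 cm⁻¹), compared with its batch control. Microgel mass is a separate outcome. We will divide unseparated R by soluble R to estimate bias at every dose, since no single correction factor can be assumed.

**Quality control.** Sediments should display PDMAEMA bands at 1724, 2769 and 2824 cm⁻¹. Any that also show 897 cm⁻¹ contain precipitated or crosslinked cellulose, and their soluble fractions will be flagged as possibly unrepresentative.

**Interpretation.** Residual ester may reflect fine gel or entangled chains. To gauge this, we will work up a blank of cellulose solution mixed with separately polymerized monomer and crosslinker, although this safeguard is unvalidated. We will neither infer covalent attachment from R alone nor state mass percentages without calibrating against known blends.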